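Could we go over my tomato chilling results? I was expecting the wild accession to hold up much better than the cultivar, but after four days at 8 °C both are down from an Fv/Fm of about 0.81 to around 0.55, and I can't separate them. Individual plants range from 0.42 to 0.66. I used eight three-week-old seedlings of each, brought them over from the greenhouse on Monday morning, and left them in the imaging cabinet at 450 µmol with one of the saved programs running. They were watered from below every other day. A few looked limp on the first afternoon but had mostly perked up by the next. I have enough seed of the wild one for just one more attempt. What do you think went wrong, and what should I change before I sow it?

My best bet is that the treatment was harsh enough to swamp the difference. At 8 °C, 450 µmol is a lot of light for tomato, and four days can photoinhibit even a tolerant accession.

Before sowing, though, open that saved program and its log. If it fired saturating flashes every few minutes, the measurement itself may have added damage, and if it skipped the night, that would be worse still. Check also that Fv/Fm followed at least 30 minutes of darkness, or the values will read low. The limpness suggests a further contributor: cold roots take up water slowly, and uneven wilting could explain some of your scatter.

You can separate these using cultivar seed alone. Chill about six plants at 450 µmol with the program, six at the same light but away from the flashes, and six unflashed at 150 to 200 µmol. A gap between the first two groups implicates the program, while a gap between the last two implicates the light. Note which plants wilt and whether they end up lowest. Choose conditions that bring the cultivar to about 0.60 to 0.65, leaving room for the wild plants to do better.

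For the real attempt, match seedlings by leaf stage, intermix them, and give them two or three warm days in the cabinet with a 12-hour day. Water beforehand, keep humidity high, and start cooling at the beginning of the night. Measure Fv/Fm just once daily before lights on, on the same leaf, and keep a few of each warm as controls. Then follow three days of warm recovery in gentle light, which can separate lines that looked alike in the cold.

Score wilting in the first hours and sample for electrolyte leakage at the end, so you have a fallback if fluorescence ties again. It is also worth checking where your accession was collected, since lowland wild tomatoes may be no hardier than a cultivar.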